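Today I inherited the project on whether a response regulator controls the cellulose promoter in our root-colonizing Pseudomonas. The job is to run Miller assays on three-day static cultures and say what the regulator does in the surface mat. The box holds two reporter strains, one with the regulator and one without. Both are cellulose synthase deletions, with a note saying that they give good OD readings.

Neither strain makes cellulose, yet my question concerns cells that do. Losing the synthase could itself change how this promoter responds to the regulator, giving me a difference that barely exists in a mat.

I will build the matching reporter pair with synthase intact and run all four together in static culture. I will homogenize whole cultures, switching everything to protein normalization if clumps survive. Then I will compare fold and absolute changes across backgrounds. If they disagree, my answer about the mat comes from the cellulose producers.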